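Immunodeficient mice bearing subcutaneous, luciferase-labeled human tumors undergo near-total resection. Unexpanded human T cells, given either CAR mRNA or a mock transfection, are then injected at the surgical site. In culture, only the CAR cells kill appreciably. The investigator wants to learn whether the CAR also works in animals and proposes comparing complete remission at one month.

**What should the investigator expect from the mock arm?**

Roughly 80–100% of those mice may enter remission, possibly through alloreactivity or sheer local T cell numbers. That leaves the CAR almost no room to look better. Even 95% against 85% would require about 140 mice per arm. The estimate comes from sparse evidence in one model, so each donor needs a pilot.

**Which primary endpoint would work better?**

Use tumor burden over days 2–8, when the transient CAR is active and control regression has generally not begun. Image postoperatively and every other day, and compare changes in log bioluminescence with same-donor mock and irrelevant-CAR cells. Each arm needs about 16(σ/Δ)² + 1 mice, with σ the standard deviation of the change and Δ the difference sought. Remission becomes secondary.

**What should be settled beforehand?**

Set an imaging cutoff for residual tumor, and consider about five days of expansion to lessen background clearance and graft-versus-host disease. Confirm and fix the window using the pilot, because it may differ for unexpanded cells or single doses.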